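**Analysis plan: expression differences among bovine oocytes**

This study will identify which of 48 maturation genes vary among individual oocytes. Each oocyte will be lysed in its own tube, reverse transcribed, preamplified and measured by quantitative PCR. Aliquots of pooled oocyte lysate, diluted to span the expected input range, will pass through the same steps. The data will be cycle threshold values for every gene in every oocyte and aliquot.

We will fit technical variance against mean cycle threshold using the pooled aliquots, inspect each assay's residuals, and test for excess variance among oocytes with false discovery rate control.

Fitted baselines can run too high in droplet sequencing with molecular barcodes, where spike-ins may be noisier than the nearly Poisson endogenous genes. A calculated baseline excluding spike-ins is preferable there, although mixed evidence makes a local RNA control advisable. Our readout is a PCR threshold, which has no Poisson counting baseline, and our controls contain the target transcripts themselves. The conventional fit therefore applies.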